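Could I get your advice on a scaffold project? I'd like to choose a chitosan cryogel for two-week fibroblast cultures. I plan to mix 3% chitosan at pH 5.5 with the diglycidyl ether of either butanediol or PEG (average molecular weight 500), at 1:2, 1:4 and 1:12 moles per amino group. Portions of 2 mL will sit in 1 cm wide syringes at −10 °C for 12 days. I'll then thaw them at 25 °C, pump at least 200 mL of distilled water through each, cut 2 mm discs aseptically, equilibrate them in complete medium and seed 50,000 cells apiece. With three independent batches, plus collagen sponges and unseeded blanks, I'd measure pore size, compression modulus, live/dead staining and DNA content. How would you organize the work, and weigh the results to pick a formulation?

Six formulations in three batches gives eighteen preparations, so I'd stagger the batches with all six in each. Could epoxides left over from the cold reaction hurt the cells? Your wash is about 100 gel volumes through open pores, which should clear these water-soluble reagents. Any groups still tethered can't diffuse into cells, and they'll meet abundant amino acids and protein during equilibration, so I wouldn't expect them to affect your choice.

I'd measure wet pore size and modulus first, dropping gels that crumble or barely pass water. Then seed the rest alongside collagen, with live/dead staining and DNA at days 1, 7 and 14, subtracting the unseeded blanks. Day 1 tells you about attachment, and the later increase tells you about growth. Check cross-sections for penetration, and treat batches as your replicates.

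Require connected pores of roughly 100 µm, easy handling and about 85% viability or better. Among gels that pass, pick the one with the most consistent DNA gain and even colonization, using modulus to break ties.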